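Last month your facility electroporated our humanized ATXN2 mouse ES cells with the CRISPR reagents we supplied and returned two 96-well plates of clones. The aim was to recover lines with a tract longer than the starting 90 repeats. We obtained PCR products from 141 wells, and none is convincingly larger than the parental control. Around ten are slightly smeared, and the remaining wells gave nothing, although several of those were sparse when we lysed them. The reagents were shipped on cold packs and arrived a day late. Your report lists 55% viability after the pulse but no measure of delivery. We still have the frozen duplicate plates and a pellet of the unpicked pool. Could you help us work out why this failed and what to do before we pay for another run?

Our best guess is too little cutting, but viability says nothing about delivery, and the screen may have missed expansions. Please keep the plates frozen while we check these causes in order.

1. Delivery or reagent activity was poor. Amplify the pool across the cut site, excluding the repeat if possible, and sequence it against the parental line. Few indels would support this, unless you used a nickase. Then digest a target amplicon with leftover reagent: cleavage points to delivery, and none to the reagents. Cas9 protein and guides usually tolerate a day's delay, although mRNA is more vulnerable.

2. PCR missed long alleles. Sparse wells explain only some of the 51 blanks. Test these and the ten smears with a control amplicon, repeat-primed PCR and long-range PCR with 1 to 2 M betaine. Regrow candidates, subclone mixed ones and confirm by Southern blot or long reads.

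3. Cutting worked, but expansions were rare. Zero in 141 is compatible with a rate up to about 2%. Try guides closer to the tract, and check for stabilizing interruptions. If you supplied a nickase, try wild-type Cas9 protein, since some triplet repeats expand after an adjacent double-strand break but rarely, if ever, after a nick. This varies between labs and may not hold at ATXN2, so compare both enzymes.

If nothing turns up, we suggest a small pilot with two or three fresh guides, a fluorescent tracer and a positive control guide before picking about 300 clones. Donor replacement is the fallback. Because this repeat is coding, sequence any keeper for frameshifts.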